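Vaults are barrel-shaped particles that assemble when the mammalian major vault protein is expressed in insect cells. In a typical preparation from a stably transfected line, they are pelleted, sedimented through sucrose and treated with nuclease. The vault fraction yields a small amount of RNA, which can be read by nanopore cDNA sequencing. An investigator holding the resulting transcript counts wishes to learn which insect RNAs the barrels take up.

A sucrose gradient sorts material by sedimentation, so cellular complexes can accompany vaults and may protect their own RNA from digestion. If the barrels are nearly empty, the most abundant reads may owe nothing to them.

The essential reference is the same fraction from cells without vaults. Process equal numbers of producing and empty-vector cells side by side, ideally three times. Collect matching gradient depths whether or not the control contains visible material, then digest, extract and sequence identically. Buffer and whole-cell RNA cannot substitute, since neither shows which cellular RNAs survive purification.

Divide each transcript's counts per million in the vault fraction by its control value, and test the counts with edgeR. Eightfold enrichment and an adjusted p below 0.01 are starting thresholds, to be tightened if control replicates yield hits against each other. Background levels in other systems may not apply here, so record yields and run RT-qPCR on equal fraction volumes.

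Unenriched RNA is indistinguishable from background, although nonselective uptake is possible. To test enclosure of candidates, disrupt both fractions and repeat the digestion.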